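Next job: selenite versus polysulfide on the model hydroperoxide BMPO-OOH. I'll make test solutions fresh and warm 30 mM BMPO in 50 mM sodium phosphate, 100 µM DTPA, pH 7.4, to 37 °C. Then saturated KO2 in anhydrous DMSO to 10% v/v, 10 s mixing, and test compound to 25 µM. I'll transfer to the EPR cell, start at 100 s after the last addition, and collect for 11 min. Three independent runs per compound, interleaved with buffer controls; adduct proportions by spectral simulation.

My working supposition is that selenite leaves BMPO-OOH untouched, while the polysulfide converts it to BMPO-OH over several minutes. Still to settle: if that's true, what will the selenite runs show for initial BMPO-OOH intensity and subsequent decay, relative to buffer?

My spectrometer sees nitroxide radicals, so the BMPO-OOH intensity reflects how much adduct formed and how much has survived. A compound that does nothing should therefore give a signal that still falls, because BMPO-OOH decomposes by itself to BMPO-OH and EPR-silent products. Its half-life is roughly twenty minutes at room temperature and shorter at 37 °C.

Could selenite lower the starting signal by intercepting superoxide that hasn't yet been trapped? That would require a substantial share of the trapping to happen after I add it. Saturated KO2 in DMSO gives me at most a few hundred micromolar superoxide after dilution. At pH 7.4, dismutation runs at roughly 2 × 10⁵ M⁻¹ s⁻¹, so most disappears within a fraction of a second and less than about 1 µM remains at 10 s. BMPO traps slowly and would capture only part of that remnant. Provided I avoid carrying over solid KO2, adduct formation is essentially finished before selenite arrives.

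I also wonder about the hydrogen peroxide left by dismutation, which could exceed the selenite. To alter my signal, the two would have to generate radicals or consume nitroxide within minutes. Their reaction at these concentrations and neutral pH should be slow, DTPA suppresses metal-driven chemistry, and the selenite runs contain no thiol to produce reactive reduced selenium. The same peroxide is also present in my buffer controls.

If my supposition holds, I expect the selenite runs to match buffer within preparation scatter. They should show the same BMPO-OOH intensity at 100 s, the same gradual decay over 11 minutes, and the same modest BMPO-OH contribution. Polysulfide should stand out through faster BMPO-OOH loss and a BMPO-OH share rising above that background.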